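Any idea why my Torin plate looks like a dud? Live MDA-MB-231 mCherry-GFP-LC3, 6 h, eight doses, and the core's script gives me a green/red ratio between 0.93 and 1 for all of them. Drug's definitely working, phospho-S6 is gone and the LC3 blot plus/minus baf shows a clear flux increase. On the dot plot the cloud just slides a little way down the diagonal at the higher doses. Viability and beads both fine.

Most likely, the ratio is cancelling real flux. Lysosomes quench GFP but also degrade mCherry, so both can fall by 6 h, hence the diagonal slide. This doesn't hold everywhere, and Torin also dims cells by slowing translation, so check it.

1. Reanalyse each colour as treated/DMSO, using compensated, linear medians.
2. Repeat at 6, 16 and 24 h with DMSO and 250 nM Torin, with and without 100 nM bafilomycin, watching late toxicity. Bafilomycin should largely prevent both losses if they're flux.
3. Treat cells expressing mCherry-GFP without LC3 identically, and divide each colour's treated/DMSO value by theirs to remove nonspecific dimming. One minus the result scores autolysosome formation (green) or degradation (red).
4. Image a spare well. Plentiful red-only puncta with flat scores suggest cytosolic background, so sort dimmer cells. If there are none, try another reporter stock.

If the window stays small, count puncta alongside your blot.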